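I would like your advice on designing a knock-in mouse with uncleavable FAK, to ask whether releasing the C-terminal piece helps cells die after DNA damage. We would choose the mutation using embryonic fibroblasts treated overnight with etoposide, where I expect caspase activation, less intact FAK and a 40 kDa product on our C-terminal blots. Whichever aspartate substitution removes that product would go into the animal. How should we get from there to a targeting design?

Your design depends on that product coming from FAK, and in etoposide-treated mouse embryonic fibroblasts it does not. It is FRNK, made afresh from an internal transcript while FAK declines. An uncleavable FAK allele would leave that source running, so the mouse would not answer your question.

Settle this in your own cells before commissioning animals. Obtain Fak exon 15 knockout fibroblasts, which lack FAK but keep the internal transcription unit. Give them and wild-type cells 20 µM etoposide or vehicle, and blot at 24 hours. Expect the band in both treated cultures, which rules out FAK as a required precursor.

Next, treat wild-type cells with and without QVD-OPh, check that caspases are inhibited, and assay FRNK's unique noncoding exon by RT-PCR. The band should persist and the transcript should rise.

Then delete the Frnk-specific noncoding region. The band should be lost completely, with FAK levels equal to those in treated wild-type cells. Once that is confirmed, compare cell death between those genotypes and base your mouse on this deletion.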